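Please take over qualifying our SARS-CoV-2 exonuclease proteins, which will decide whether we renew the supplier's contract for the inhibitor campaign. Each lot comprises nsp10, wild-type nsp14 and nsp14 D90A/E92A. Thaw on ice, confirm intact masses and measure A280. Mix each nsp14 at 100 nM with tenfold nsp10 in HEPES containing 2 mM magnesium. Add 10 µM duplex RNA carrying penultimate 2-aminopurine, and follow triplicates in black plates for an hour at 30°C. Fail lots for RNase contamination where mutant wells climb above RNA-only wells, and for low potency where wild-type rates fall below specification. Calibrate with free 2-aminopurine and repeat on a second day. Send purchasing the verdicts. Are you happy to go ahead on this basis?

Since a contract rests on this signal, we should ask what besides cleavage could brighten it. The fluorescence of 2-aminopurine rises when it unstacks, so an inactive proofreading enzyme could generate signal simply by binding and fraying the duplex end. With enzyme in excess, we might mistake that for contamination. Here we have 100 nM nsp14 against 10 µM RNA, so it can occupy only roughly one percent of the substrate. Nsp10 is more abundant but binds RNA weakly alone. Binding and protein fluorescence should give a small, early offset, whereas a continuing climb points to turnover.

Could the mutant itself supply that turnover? Removing two metal ligands should slow it greatly, but reasoning cannot tell us whether it reaches zero. What has been observed, though the data are sparse, is that D90A/E92A with nsp10 can produce a delayed, slow climb with this reporter. Other labs see no cleavage in other assays, for reasons still unknown, so we should measure it ourselves. Otherwise we risk failing clean lots.

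An ordinary RNase should not need the subunits combined. Activity that appears only on mixing therefore supports intrinsic catalysis, without excluding wild-type carryover.

We should add hour-long wells containing each protein alone, with nsp10 at 1 µM and each nsp14 at 100 nM, and revise the rule. A lot fails for RNase when one component accounts for the climb, and never solely because the mutant mixture rises.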